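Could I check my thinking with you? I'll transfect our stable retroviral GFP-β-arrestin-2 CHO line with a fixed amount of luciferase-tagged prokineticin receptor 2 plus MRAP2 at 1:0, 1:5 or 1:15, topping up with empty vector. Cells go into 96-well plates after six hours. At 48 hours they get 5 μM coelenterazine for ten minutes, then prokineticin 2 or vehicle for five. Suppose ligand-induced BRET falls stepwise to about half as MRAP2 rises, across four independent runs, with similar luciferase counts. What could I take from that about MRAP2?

BRET depends on acceptor abundance, so could the extra MRAP2 plasmid be lowering your GFP-arrestin? It would take a substantial, graded loss to halve the response. But your arrestin comes from an integrated construct in one shared line, so it isn't competing for delivery, and empty vector keeps total DNA constant. Similar luciferase counts also argue against a general squeeze on expression or a loss of donor. I'd let that worry go. With a stepwise fall across four runs, you can conclude that MRAP2 dose-dependently reduces agonist-induced β-arrestin-2 recruitment to prokineticin receptor 2 in these cells, roughly halving the five-minute signal, whether through receptor coupling or surface availability.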